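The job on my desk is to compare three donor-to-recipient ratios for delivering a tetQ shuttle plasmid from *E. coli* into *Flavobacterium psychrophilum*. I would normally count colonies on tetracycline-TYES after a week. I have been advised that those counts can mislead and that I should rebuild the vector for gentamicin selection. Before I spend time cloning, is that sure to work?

It works, though I should expect it to largely prevent background, without a guarantee of zero. In this species, tetracycline-TYES can produce hundreds of false-positive colonies within a week, even with a plasmid-free donor, so my ratios could be ranked on cells that received nothing. Gentamicin gives real transconjugants in about 3–4 days. I will replace the tetQ coding sequence with the gentamicin marker and select at 10 µg/mL. Each ratio gets a plasmid-free mating, which I expect to be blank, and I will confirm clones by plasmid extraction before ranking the ratios.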